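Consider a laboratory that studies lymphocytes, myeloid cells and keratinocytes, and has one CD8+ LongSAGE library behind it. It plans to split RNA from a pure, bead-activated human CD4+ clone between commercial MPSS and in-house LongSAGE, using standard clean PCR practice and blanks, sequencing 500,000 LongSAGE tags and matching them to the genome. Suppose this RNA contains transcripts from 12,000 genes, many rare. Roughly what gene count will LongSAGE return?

LongSAGE takes a 21-base tag from the last NlaIII site of each polyadenylated transcript, so we detect genes by sampling their messages in proportion to abundance. If we assume roughly 300,000 mRNAs per cell, 500,000 tags give about 1.7 tags for a transcript present at one copy per cell. We would see it about 80% of the time, compared with over 99% at three copies and only 15% at a tenth of a copy. We also lose a few genes that lack the site or a uniquely mapping tag.

Could the earlier CD8+ library or other cells' cDNA pad the count? To add hundreds of genes, foreign material would have to supply thousands of tags, since most would fall on abundant, shared transcripts. With a pure clone, clean PCR practice and clear blanks, that is unlikely.

We therefore expect roughly 8,000 to 10,000 genes, depending on how rare the rare transcripts are. Many will be represented by only one or two tags, and those we miss will mostly be the least expressed.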